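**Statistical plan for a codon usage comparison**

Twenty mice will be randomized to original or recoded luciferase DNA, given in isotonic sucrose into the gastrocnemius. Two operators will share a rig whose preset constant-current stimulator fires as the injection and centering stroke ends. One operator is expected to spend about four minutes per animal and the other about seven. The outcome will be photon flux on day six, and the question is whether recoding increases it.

The customary analysis compares groups without regard to timing, which misleads when they differ in the wait between injection and pulses. In mouse muscle, sucrose lowers conductance only briefly, and a minute's wait at constant current costs about half the expression. Here the rig fires as delivery ends, so neither operator's pace gives conductance time to recover, or DNA time to disperse or degrade, before pulsing. We will therefore compare log photon flux with a two-sample t test and report the fold change with its 95% confidence interval.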